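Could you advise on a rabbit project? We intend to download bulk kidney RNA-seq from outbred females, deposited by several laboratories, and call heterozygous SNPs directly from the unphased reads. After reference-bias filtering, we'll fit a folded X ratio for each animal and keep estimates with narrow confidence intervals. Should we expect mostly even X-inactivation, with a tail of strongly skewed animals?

You'll be picking out extremes on a measure that more than one process can push upward. The top of such a ranking tends to collect cases helped by the irrelevant process. Microbiologists who rank surfactants by halos on oil-misted plates can choose the wrong winner, probably because soluble molecules travel farther whatever their potency.

In your data, the unwanted help would come from alleles being unequal across the whole sample. Mix a heterozygote equally with a homozygote, for example, and that site reads 0.75 with no skew at all. Some public rat and livestock samples show widespread imbalance, although mixing is only a proposed explanation. I can't say that rabbit archives do, but I'd suspect that any tail you get is too heavy.

Narrow intervals won't settle this, and neither will agreement from one end of the X to the other. Run your unchanged pipeline, from SNP calling onward, on each rabbit's two autosomes that best match the X in size. Balanced ones should fall between 0.50 and 0.60, a baseline you should verify in this species. Remove every sample where either reaches 0.60, and only then read the surviving tail as skewed inactivation.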